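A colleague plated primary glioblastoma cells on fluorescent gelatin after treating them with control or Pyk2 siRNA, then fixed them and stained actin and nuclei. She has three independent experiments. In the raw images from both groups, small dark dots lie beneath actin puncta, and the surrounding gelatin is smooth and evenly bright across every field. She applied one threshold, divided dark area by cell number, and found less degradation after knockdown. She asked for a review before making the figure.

Her analysis is appropriate, and she can go ahead.

Thresholding becomes misleading when cells pull gelatin off the glass, because bare glass looks dark whether the coating was digested or ripped away. Treatments that alter adhesion or contractility, including Pyk2 knockdown, can cause this on a coating that holds up under controls. The warning sign is a sharp-edged gap beside bright, bunched or wrinkled gelatin. Such gaps must be scored separately, since they can conceal an inhibition.

Here, the raw gelatin is smooth and evenly bright around the dots in every field, including those with knockdown cells. The dots also lie beneath actin puncta, as expected for digestion. With no folds or tears in either group, ordinary thresholding is adequate. She can finish in the usual way:

1. Keep the background correction consistent across images acquired with the same settings.
2. Use a single threshold that separates intact gelatin from clear digestion, and apply it to both groups.
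3. For each coverslip, add up the dark area and divide it by the number of nuclei in the same fields.
4. Count the cells with actin puncta over degradation spots, divide by all cells scored, and multiply by 100. This percentage belongs beside the area measurement, because the amount digested can change while the share of cells forming invadopodia stays the same.
5. Summarize each group within each experiment, and compare the groups using the three independent experiments as replicates.

She needs no exclusion masks, altered coating or extra experiment to account for mechanical damage. If the decrease is consistent across her replicates, she can report that Pyk2 knockdown reduced gelatin degradation in these cells.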